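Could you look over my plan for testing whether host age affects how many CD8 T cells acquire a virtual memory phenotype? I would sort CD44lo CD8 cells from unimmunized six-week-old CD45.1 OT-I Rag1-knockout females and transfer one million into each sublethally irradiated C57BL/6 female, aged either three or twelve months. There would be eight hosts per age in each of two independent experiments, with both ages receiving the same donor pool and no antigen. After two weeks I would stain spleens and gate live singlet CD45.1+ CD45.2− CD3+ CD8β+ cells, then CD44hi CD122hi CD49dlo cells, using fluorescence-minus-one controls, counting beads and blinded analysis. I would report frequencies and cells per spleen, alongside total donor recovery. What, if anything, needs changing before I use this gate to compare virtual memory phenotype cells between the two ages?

The host's own CD8 cells would be my first worry in an age comparison. Memory phenotype cells tend to withstand irradiation better than naive ones, and older mice start with more of them, so the remaining host population could produce an age effect all by itself. But those cells carry CD45.2, and your gate excludes them. Requiring CD3 and CD8β also keeps out NK cells, which would otherwise be a nuisance with CD122.

Could the donor gate hold conventional memory cells? That is very unlikely here. The donors are unimmunized, Rag1 deficiency prevents a second receptor from recognizing environmental antigens, and the hosts never see ovalbumin. Low CD49d is therefore backed by a known history. Preexisting virtual memory cells are largely removed by your CD44lo sort, and any few that slip through enter both ages equally. They could expand, but OT-I cells convert so readily in lymphopenic hosts that I would not expect those few to dominate.

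The cells you recover at two weeks will be those that engrafted, persisted and settled in the spleen, along with their descendants. A higher percentage could thus reflect loss of cells that stayed naive, with no gain in the cells you care about. You have covered that by reporting bead counts and total donor recovery beside the frequencies. Those numbers describe how many cells with the phenotype accumulate, with division and survival both contributing, which is a reasonable reading of your question.

Irradiation will drive much of that accumulation by freeing up IL-7 and IL-15, so the result will describe how three-month and twelve-month hosts support the phenotype under lymphopenia. That is the model you have chosen, and it applies to both groups. The shared donor pool, blinded gating and independent repeat take care of the likeliest technical differences between them.

I am confident the gate identifies the population you mean to compare, and I would not change it. Go ahead as planned.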